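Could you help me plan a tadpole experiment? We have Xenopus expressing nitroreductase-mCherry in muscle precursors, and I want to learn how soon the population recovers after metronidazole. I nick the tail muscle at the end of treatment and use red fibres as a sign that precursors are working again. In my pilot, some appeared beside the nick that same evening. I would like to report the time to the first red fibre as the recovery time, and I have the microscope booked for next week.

Follow individual fibres from before the nick, and exclude those that redden within hours and then fade. In larval zebrafish, such fibres appear to be existing, injured ones that absorb mCherry from ablated cells. No fusion is required, so your proposed endpoint could record recovery while precursors are still absent.

Collect stacks after treatment but before injury, that evening, and daily for at least three days at identical settings. Set aside any fibres that were red at the outset. Run treated and vehicle tadpoles, each with nicked and intact regions. Uptake is unproven even in fish and needs checking in Xenopus, so see whether the brief label is confined to treated, injured muscle.

Define your endpoint as lasting new label, using vehicle tadpoles to establish the earliest plausible repair window. Resolve uncertain fibres by imaging every ten minutes for a mononucleate cell merging and spreading its label.

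Track population recovery separately by counting intact mononucleate precursors against vehicle animals and an independent reporter. Omit mobile, debris-filled phagocytes, and report all excluded cells and fibres.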